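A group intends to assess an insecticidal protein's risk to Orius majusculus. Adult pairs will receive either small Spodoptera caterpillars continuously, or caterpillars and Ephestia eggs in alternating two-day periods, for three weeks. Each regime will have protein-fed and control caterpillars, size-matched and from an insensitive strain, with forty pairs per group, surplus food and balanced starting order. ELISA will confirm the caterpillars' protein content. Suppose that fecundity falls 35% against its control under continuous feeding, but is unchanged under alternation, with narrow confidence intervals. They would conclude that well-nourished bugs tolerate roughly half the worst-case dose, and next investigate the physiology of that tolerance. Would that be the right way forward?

Two days on caterpillars and two on eggs halves the time during which the protein is on offer. Whether it halves the dose depends on what the bugs eat. Ephestia eggs are excellent food for Orius and cannot fight back, whereas even small caterpillars must be subdued. A female with only caterpillars for three weeks has to eat them. One coming off two days of surplus eggs could feed lightly until the eggs return, and take in far less than half as much protein.

The other explanations I can think of are reasonably well covered. An insensitive strain and size matching make sickly prey an unlikely cause of the 35% fall. Each regime has its own control, so the nutritional benefit of eggs is not itself mistaken for a protein effect. Starting order is balanced, and narrow intervals exclude a substantial loss hidden by noise. But the ELISA only establishes what is in the caterpillars, and surplus food guarantees availability without guaranteeing consumption.

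Unchanged fecundity could therefore mean that well-fed bugs withstand the protein, or that they hardly swallowed any. I cannot tell which from these results, and under the second reading a physiological project would have no tolerance to explain. Even a true half dose might simply fall below the threshold for harm, whatever the bugs' nutritional state.

I would hold off on the physiology and measure intake in both regimes over complete four-day cycles. That means counting caterpillars fed upon and estimating the mass removed against predator-free dishes, since Orius can kill prey without emptying it. Combined with the ELISA concentrations, this gives an approximate ingested dose. If alternation delivers much less than half, they should report no effect at that lower exposure and drop the tolerance claim. If it delivers about half, the dose statement stands, and the next experiment should compare well and poorly nourished bugs at matched protein intake before nutrition gets the credit.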